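In the brown fat of a chilled mouse, the macrophage marker F4/80 also stains dendritic cells, another immune population. These probably account for most of the division among stained cells, and macrophages get the credit.

Likewise, several genes used to recognise a bacterial bile acid pathway turn up in stool from short bowel patients who have almost none of its products. Other bacteria probably contribute similar genes. In unfamiliar surroundings, both identifiers gather more than their intended targets.

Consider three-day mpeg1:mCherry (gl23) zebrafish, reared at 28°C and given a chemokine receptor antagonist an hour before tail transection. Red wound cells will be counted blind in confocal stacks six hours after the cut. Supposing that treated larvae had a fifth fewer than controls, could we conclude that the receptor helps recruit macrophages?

Identity here rests on one signal, and a change in any population sharing it will be assigned to the named one. As F4/80 takes in dendritic cells, gl23 takes in some neutrophils. The count overstates macrophages, and a drug that stopped only neutrophils could explain the entire fall. We could conclude only that fewer red cells arrived.

When gl23 is paired with the neutrophil reporter mpx:GFP (i114), expect about 14% of labelled cells at these wounds to carry both colours, against about 2% with the colour-swapped reporters. Run the experiment in gl23/i114 larvae and inspect individual slices. Assign cells uniformly filled with both colours to the neutrophils, keeping red cells with mere green inclusions among the macrophages. Claim a macrophage effect only if that corrected count falls.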